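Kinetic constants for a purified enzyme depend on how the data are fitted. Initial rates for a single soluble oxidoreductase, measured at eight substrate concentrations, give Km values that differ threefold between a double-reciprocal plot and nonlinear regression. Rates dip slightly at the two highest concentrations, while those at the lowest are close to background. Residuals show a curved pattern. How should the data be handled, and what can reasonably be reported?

Fit the untransformed rates by nonlinear regression to a substrate inhibition model, v = Vmax[S]/(Km + [S] + [S]²/Ki). The dip and curved residuals suggest that simple Michaelis-Menten kinetics do not apply, so neither current Km is reliable. The reciprocal plot is additionally distorted because it gives the noisiest, lowest rates the most influence.

Subtract enzyme-free blanks at each concentration, keep all valid points, and weight them if replicate scatter grows with rate. Check that the residual pattern disappears, and compare the two models with an F test. Before attributing the dip to the enzyme, exclude detector saturation, inner filter effects, and pH or solvent changes from the substrate stock.

Eight concentrations are thin for three parameters. Repeat with 12 to 15 in triplicate, from about 0.2 times Km to well into the decline. Use more enzyme or longer reads at the low end, confirming that rate scales with enzyme and keeping conversion below 10%.

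Report apparent Km, Vmax and Ki with profile likelihood 95% confidence intervals, along with the equation, residuals, pH, temperature and cosubstrate concentration. If the intervals are very wide or unbounded, report only the highest observed rate, the concentration giving half that rate, and the apparent inhibition at high substrate.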